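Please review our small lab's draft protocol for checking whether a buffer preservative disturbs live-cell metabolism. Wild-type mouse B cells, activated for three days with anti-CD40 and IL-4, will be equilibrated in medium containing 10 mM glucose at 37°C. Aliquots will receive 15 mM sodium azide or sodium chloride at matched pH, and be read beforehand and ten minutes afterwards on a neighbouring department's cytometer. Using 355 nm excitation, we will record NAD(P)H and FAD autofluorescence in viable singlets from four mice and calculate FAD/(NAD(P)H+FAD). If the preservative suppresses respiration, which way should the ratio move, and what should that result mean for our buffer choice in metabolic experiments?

Azide inhibits cytochrome c oxidase, and 15 mM should block it substantially well within ten minutes. With electron flow stalled, mitochondrial NADH accumulates and flavoproteins become more reduced. NADH fluoresces when reduced, whereas flavins fluoresce mainly when oxidised, so NAD(P)H signal should rise, FAD signal should fall, and your ratio should decrease.

Activated B cells are strongly glycolytic, which raises the possibility that glucose could hide the effect. They also respire actively, though, and while glycolysis can sustain ATP and viability, lactate production does little to reoxidise the mitochondrial pool. The sodium chloride control covers added salt, handling and elapsed time, matched pH removes another explanation, and viable-singlet gating limits distortion by dead cells and aggregates. Each mouse also supplies its own baseline.

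The optics matter more to interpretation. Both fluorophores are excited at 355 nm, but the broad NAD(P)H emission extends into the green flavin channel. Your apparent FAD signal could therefore stay flat or even rise as true flavin fluorescence falls. Proportional spillover adds a constant to the green-to-blue ratio, so it compresses the change in your calculated ratio without reversing it. The direction remains informative, but the size is not a percentage inhibition of respiration, and a flat result could simply reflect poor sensitivity.

Run the comparison as drafted, expecting the ratio to fall relative to sodium chloride. A consistent fall would mean that the preservative disturbs redox metabolism even in cells that remain viable, while a null result would be too weak to clear a known respiratory inhibitor at this dose. The risk of distorting your measurements is high, so use azide-free buffers for live-cell metabolic experiments.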